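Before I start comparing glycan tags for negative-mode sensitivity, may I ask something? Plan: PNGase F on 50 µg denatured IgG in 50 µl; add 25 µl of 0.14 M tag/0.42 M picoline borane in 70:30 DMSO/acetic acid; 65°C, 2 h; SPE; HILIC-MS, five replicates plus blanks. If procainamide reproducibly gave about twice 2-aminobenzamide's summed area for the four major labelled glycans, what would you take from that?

My first reading is that procainamide gives about twice the negative-mode signal for these glycans. I do wonder whether it simply labels more of them, so let me check the amounts. Your 50 µg of IgG carries roughly 0.7 nmol of glycan, against 3.5 µmol of tag, which is about a 5,000-fold excess. Both tags react through an aromatic amine, at about 47 mM in 10% acetic acid, and picoline borane works well in water.

Excess alone doesn't guarantee completion, but for yield to explain the whole gap, 2-aminobenzamide would have to leave at least half the glycan unlabelled after two hours at 65°C. I'd expect high conversion with both, so that seems unlikely. A modest yield difference would also be part of the practical performance you are comparing.

So I'd take the result at face value. Procainamide gives about double the response for the major IgG glycans in this workflow and, with comparable baseline noise, is the more sensitive tag.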